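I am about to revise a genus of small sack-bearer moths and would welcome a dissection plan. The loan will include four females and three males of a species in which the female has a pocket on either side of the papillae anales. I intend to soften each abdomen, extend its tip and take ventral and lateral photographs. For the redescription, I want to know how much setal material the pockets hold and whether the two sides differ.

A photograph of extended terminalia shows only what stayed in place during preparation. Female Micrallo minutus have pockets like those you describe, and one packed with loose setae loses most of them when the last segment is extended. Your planned images could therefore understate the contents.

1. Assign separate dishes and tools to each sex, so that stray male setae cannot contaminate a female preparation.

2. Take your ventral and lateral views with the tip still retracted, showing both pockets. Put off brushing, squeezing and flushing until this is done.

3. Handle the preparation in fluid without extending it, repeat the views and count any shed setae.

4. Extend it slowly under the microscope, then photograph and count again. The movement of the segment is the likeliest thing to drive setae out, with handling and currents in the dish as lesser candidates, and these counts help to separate them.

5. If setae escape, start by trying to record the contents just ahead of the step that releases them. Collect what emerges into labeled left and right vials for each female.

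6. Photograph the extended anatomy. One option is to hold it under glass in ethanol and focus-stack 30 frames at 3×.

7. Compare the recovered setae with those of both sexes in length, thickness and shape. In M. minutus, transfer at mating is a better bet than growth on the female herself, since the male's pouches can hold thick, easily shed setae that look the same. Search the pocket lining for sockets, which would point toward a female origin.

Inspect both sides before calling anything asymmetrical, because the pockets of M. minutus are a symmetrical pair even when only one is filled. In your redescription, treat structure and contents separately, and take the contents from the retracted views and the vials.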